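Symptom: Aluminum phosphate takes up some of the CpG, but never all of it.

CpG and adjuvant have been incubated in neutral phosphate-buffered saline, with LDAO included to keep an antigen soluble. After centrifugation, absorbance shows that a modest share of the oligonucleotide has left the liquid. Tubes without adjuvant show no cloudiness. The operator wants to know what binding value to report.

Free CpG can be lost from solution in 0.05% LDAO with no aluminum present. The likely cause is precipitation, which can be invisible at pH 7 in physiological salt. Since negatively charged aluminum phosphate should bind little CpG, suspect the detergent first. Your usual adjuvant-free control also contains LDAO, so it cannot settle the question alone.

**Check.** Not every lab sees this effect, so confirm it. Prepare aluminum-free CpG with no LDAO, the level carried over from stocks and the full buffer level. Incubate and spin these like your samples, then read A260 against matched blanks. Divide each reading by the detergent-free reading. If recovery is low, withhold the binding value and omit buffer components one at a time to identify the cause.

**Fix.** Reduce LDAO as far as antigen solubility permits. Even a few thousandths of a percent may cause losses with antigen present, so recheck the complete formulation, including after storage. Once recovery is complete within replicate error, repeat the assay and report 1 − (sample/control). Some real adsorption may remain.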